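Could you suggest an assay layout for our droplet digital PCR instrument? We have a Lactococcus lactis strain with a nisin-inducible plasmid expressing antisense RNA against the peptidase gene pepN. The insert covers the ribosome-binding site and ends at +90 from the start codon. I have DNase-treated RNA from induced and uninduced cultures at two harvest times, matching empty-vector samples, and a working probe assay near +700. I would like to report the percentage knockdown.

Order one more assay, with its forward primer near +20, inside the targeted region, and its reverse primer near +170, wholly outside it. Make this your primary measurement.

Antisense can deplete RNA where it pairs while the remainder survives. Droplets count surviving fragments as readily as intact messages, so +700 alone could give a false negative. Two primers inside the insert would count the antisense and its plasmid. The straddling pair avoids both problems.

Prepare random-primed cDNA and run both positions at both harvests. For each, divide target copies by reference copies, then divide the induced ratio by the uninduced ratio. Percentage knockdown is 100 × (1 − that fraction). Report the positions separately.

Confirm that plasmid free of chromosomal DNA gives only background droplets and that nisin leaves the empty-vector signal unchanged. To check for antisense interference, reverse-transcribe an equal mixture of induced and uninduced RNA, which should give their average concentration.

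Evidence for local loss is limited and varies between labs, so let your two positions show whether it happens in Lactococcus.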